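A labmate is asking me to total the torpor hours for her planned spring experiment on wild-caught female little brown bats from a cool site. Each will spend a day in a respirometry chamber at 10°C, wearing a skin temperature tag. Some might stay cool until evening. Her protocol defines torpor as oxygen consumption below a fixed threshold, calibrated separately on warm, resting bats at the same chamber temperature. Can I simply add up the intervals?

I remember that scoring goes wrong in wild females of this species at cool sites when the cutoff comes from a bat's own skin readings. Some stay cold so long that their supposedly normal value is cold, and cold hours go uncounted.

Here, though, torpor is defined by oxygen consumption against a separately calibrated threshold. A bat that stays cool all day cannot move that line, and her skin tag plays no part in the classification. I will sum the intervals below the threshold for each bat, as the protocol says.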